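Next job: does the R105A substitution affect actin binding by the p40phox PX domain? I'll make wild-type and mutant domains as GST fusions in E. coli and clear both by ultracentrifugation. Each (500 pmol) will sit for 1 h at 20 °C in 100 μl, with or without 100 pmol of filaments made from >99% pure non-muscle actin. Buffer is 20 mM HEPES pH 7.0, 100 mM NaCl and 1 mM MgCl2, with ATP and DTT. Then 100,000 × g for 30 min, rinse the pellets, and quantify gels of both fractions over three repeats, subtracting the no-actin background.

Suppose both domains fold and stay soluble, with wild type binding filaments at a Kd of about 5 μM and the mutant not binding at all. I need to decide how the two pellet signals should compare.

Wild type should give a clear actin-dependent pellet signal of roughly 45–50 pmol, or about 10% of input. The mutant should be near zero after background subtraction.

The tubes contain 5 μM fusion and 1 μM actin. Assuming one site per actin subunit and nearly complete polymerization, the bound concentration x satisfies (5 − x)(1 − x)/x = 5, giving about 0.48 μM. Nearly half the actin sites will be occupied. Some actin will remain unpolymerized and some complex will be lost on rinsing, so recovery may be a little lower. The supernatants will differ by only about 10%, making the pellets the better comparison.

Could GST carry either protein down? GST has no appreciable affinity for filaments under ordinary conditions like these, and both constructs have the same tag, so it could not create a difference between them. Both are precleared and soluble, and the no-actin tubes account for any sedimentation on their own. Trapped liquid would add only about 5 pmol per microlitre before rinsing, equally for both. The tag does not change the prediction.

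When reading the gels, I'll quantify the fusion separately from actin, using an anti-GST blot if the bands overlap near 42 kDa. Across the three repeats, I expect about one wild-type molecule per two pelleted actin subunits, with R105A at background.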